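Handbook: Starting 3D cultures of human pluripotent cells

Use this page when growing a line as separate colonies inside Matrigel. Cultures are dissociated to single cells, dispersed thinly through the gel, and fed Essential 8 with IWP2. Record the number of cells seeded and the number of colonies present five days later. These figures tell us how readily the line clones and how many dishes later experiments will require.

1. **Seed with 1% (w/v) serum albumin and 10 µM Y-27632 together.** Essential 8 lacks albumin, and the inhibitor by itself does not adequately protect sparse cells in gel. The pair works about as well as 10% CloneR, which can replace it. Use 100 mg albumin per 10 mL medium and filter-sterilise.
2. Include 2 µM IWP2 at all times to hold back mesodermal differentiation.
3. Combine the suspension 1:1 with Matrigel. Allow 3,000 cells per 35 mm dish for countable colonies, or 20,000 to get a culture going.
4. Incubate at 37°C for 30–60 minutes before adding 3 mL seeding medium, so that the gel stays intact.
5. Feed without albumin or CloneR the next day, as routine cultures need them only for seeding. Leave Y-27632 in for now, because its withdrawal time is unsettled.
6. On day 5, divide colonies by cells seeded and multiply by 100 to obtain percentage efficiency.
7. Test unfamiliar lines with each additive separately, both together, and CloneR, using three dishes apiece. Not every lab sees the same benefit.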